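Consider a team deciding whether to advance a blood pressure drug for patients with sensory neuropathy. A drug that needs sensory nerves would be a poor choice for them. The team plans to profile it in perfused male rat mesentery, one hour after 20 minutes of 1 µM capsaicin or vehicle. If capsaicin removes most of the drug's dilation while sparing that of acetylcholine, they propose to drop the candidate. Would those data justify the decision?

Those data alone could eliminate a drug that needs no nerves at all. Capsaicin releases calcitonin gene-related peptide (CGRP), which opens endothelial pannexin-1 channels, and acetylcholine-evoked nitric oxide (NO) nearly disappears within an hour. A prostanoid then sustains acetylcholine relaxation, so a drug that requires endothelial NO may fail in an apparently healthy bed.

The essential first step is to isolate the NO component at the time of drug testing. In capsaicin and time-matched vehicle beds, perfuse 10 µM indomethacin for 15 minutes and maintain it. Contract with 70 mM KCl, replacing equimolar sodium, and give 100 nM acetylcholine for one minute. Potassium removes hyperpolarization-dependent relaxation, and indomethacin removes the masking prostanoid. Calculate:

Relaxation (%) = 100 × pressure fall ÷ constrictor-induced pressure rise.

Preserved relaxation allows the usual interpretation. If relaxation falls, give the NO donor SNAP at 300 nM for two minutes. A reduced response requires troubleshooting of the muscle or preparation, whereas a normal response identifies an endothelial deficit. When testing is impossible, assume that NO is impaired.

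Given a deficit, first try the drug in phenylephrine-contracted beds with indomethacin and 100 µM nitro-L-arginine, allowing at least 45 minutes for the latter. At matched tone, subtract relaxation after capsaicin from that after vehicle. A persisting difference supports a neural component, though the procedure awaits validation. A difference that vanishes is ambiguous, since nerves could act through NO.

Finally, confirm without capsaicin. Inhibition by 300 nM CGRP(8–37) implicates CGRP receptors but does not separate peptide release from direct receptor activation. For denervation, apply 10% phenol in ethanol to the superior mesenteric artery of anesthetized rats for 20 minutes, and compare with saline shams after seven days. This damages sympathetic as well as sensory fibers.

The team should list the response as capsaicin-sensitive and keep the candidate until these tests show whether it needs nerves.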